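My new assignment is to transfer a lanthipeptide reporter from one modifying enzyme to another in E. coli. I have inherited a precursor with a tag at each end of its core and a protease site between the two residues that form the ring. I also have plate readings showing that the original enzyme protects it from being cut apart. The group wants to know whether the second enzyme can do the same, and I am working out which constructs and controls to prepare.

What will the new enzyme actually be given? It needs its own leader, but it also has to work on everything that follows, including the tags I think of as handles. Their suitability has only been established for the old enzyme. A FLAG reporter can cyclize well with NisBC and not at all with ProcM, broad as ProcM's natural range is. Changing only the leader and enzyme could therefore give me a misleading negative.

My first job is to read through the core, tags and linkers for concentrated charge near the ring. If the destination is ProcM, I will start with HA and His6, since HA is more neutral than FLAG and can rescue cyclization. Any inherited FLAG version goes alongside. I should not turn this into a rule about charge: the evidence is sparse, other sequence effects could be responsible, and another enzyme or tag position might behave differently. A direct comparison will settle my case.

Then I will split each preparation for digestion and mock digestion, capture one tag and detect the other. Percent resistance is the first signal divided by the second, times 100.

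To interpret that number, I need a sample lacking synthetase and an alanine mutant of each ring-forming residue. I also want the serine changed to threonine. That makes spontaneous closure less likely, so diminished but surviving resistance would favor an enzymatic ring.

If I see only background, charged tags get replaced before I touch the ring or give up on the enzyme. After that, I will test a natural substrate and check dehydration at 18 Da per site. Cyclization is invisible in the intact mass, so I will need fragmentation.

Finally, I will repeat the assay in whatever fusion we intend to use. For phage, that means a linker to the C-terminus of pIII, because Sec export of an N-terminal fusion probably either outruns modification or excludes the cyclized product.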